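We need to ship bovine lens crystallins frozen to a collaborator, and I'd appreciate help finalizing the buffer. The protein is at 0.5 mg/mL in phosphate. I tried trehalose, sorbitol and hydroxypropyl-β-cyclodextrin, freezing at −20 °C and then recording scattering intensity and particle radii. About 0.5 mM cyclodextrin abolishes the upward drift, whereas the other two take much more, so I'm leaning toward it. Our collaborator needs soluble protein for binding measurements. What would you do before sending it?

I would find out how much crystallin survives a spin after thawing. Your recordings start after the freezing damage, and large particles account for most of the light. An additive that only arrests their growth will abolish the drift while saving next to nothing. Treat recovery in all three buffers as unknown.

1. Repeat the freeze under your shipping conditions. Include no additive, then take each compound from about 0.1 mM into the tens or hundreds of millimolar. Keep going long after the drift disappears, since preventing precipitation can take tens of times more. Keep the low doses too, because they help some proteins. If you add polysorbate 80 as a candidate, test only around 0.2–0.8 mM.

2. Base your choice on sedimentation. Centrifuge the thawed samples identically, preferably in an ultracentrifuge, because a benchtop run may clear less. Read the protein absorbance left in solution, A, and that of never-frozen crystallin, A₀. Plot 1 − A/A₀ against dose and take the point where it reaches zero. Sorbitol could get there before cyclodextrin despite looking weaker now.

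3. Use your traces to screen for aggregate growth. Fit the starting slopes to v/v₀ = 1/[1 + (L/L₅₀)^h]. Here v₀ is the slope in plain buffer, L is concentration, h is steepness, and L₅₀ halves the slope. A submillimolar L₅₀ especially needs checking against step 2.

4. Reopen the radii at the first time point. A population parked near a micron is protein that has already aggregated. Don't take comfort from number-weighted distributions, which small particles dominate even after heavy precipitation.

5. Compare the soluble material with fresh protein. Sedimentation velocity will show whether native oligomers have given way to smaller associates, while calorimetry or circular dichroism will reveal lost folding, which concentrated cyclodextrin can itself promote.

These ranges come from experience with few proteins, so your own loss curve takes precedence. Ask your collaborator to verify binding on a trial aliquot, because none of these checks establishes function.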